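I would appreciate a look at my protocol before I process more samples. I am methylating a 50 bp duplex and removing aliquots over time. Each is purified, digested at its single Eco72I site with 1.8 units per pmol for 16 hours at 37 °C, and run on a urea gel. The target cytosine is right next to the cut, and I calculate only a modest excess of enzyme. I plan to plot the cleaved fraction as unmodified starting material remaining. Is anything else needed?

Your plot would overstate the unmodified material wherever hemimethylated intermediates accumulate. Under your conditions, Eco72I cuts all unmethylated DNA and almost no fully methylated DNA, but it also cuts around half of the molecules carrying one methyl, on either strand. The methyl's position and your unit calculation do not justify treating those molecules as protected.

Order each strand with and without the methyl, and anneal all four pairings. Digest them beside your time points, checking for complete cleavage without methyl groups and resistance with two. The two mixed pairings give h, the hemimethylated fraction cut. Measure it, because one half is approximate and may not carry over to your duplex.

Resolve the products on 20% polyacrylamide with 8 M urea. Nicked strands count as cut there, so add a native gel if you need double-strand cleavage.

At each time, cleavage is C ≈ N + hH, with N unmethylated and H hemimethylated. One digest cannot separate them. Instead, plot incomplete methylation as a band from C to C/h, capped at one. Finally, confirm endpoint methylation with MspJI, remembering that it does not prove both strands are modified.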